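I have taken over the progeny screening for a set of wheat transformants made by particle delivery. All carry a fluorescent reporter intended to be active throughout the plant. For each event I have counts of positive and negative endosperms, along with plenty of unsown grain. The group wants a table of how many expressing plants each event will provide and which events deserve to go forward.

Most people would copy the positive endosperm count into the plant column and favor the 3:1 events. That assumes an embryo expresses whatever its endosperm expresses. Shared inheritance doesn't ensure it, even with a promoter meant to work everywhere. I would probably overpromise by something like 10% overall, and might recommend an event with no expressing seedlings whatsoever. Mendelian endosperm counts would not warn me.

So my table needs a column for measured agreement. From every event I'll bisect positive and negative grains, germinate the embryo portions, and log both tissues grain by grain. Agreement is the number positive in both divided by the number with positive endosperm. Multiplying that by the positive grains in stock gives my forecast.

A blanket correction won't do, since losses fall so unevenly and the typical rate is uncertain for other constructs and varieties. I'll advance several independent events on seedling signal. Dark seedlings may well still carry the transgene, which I can settle by PCR.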